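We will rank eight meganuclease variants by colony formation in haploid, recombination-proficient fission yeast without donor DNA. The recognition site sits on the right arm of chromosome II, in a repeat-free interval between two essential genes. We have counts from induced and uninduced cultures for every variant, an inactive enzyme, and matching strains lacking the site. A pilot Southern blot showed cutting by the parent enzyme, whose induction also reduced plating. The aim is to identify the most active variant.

We will use survival as the measure of activity. That choice would fail at a site with no essential gene between it and the telomere, where cells can lose the tip, degrade inward to a repeat, and recombine to obtain a new end. Our site has an essential gene on each side, so losing the distal fragment is fatal. The analysis can proceed in the ordinary way.

1. We will convert each plate count to colony-forming units per milliliter, using its dilution and plated volume.
2. We will divide the induced value by the uninduced value for each culture.
3. We will divide that ratio by the corresponding ratio for the same enzyme in the no-site strain, which corrects for effects of induction unrelated to the target.
4. We will confirm that the inactive enzyme gives a value near one, and rank the variants with the lowest survival first.

If several variants reach the floor of the assay, we will repeat them with weaker or shorter induction. We will report the ranking with the spread among replicate cultures.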